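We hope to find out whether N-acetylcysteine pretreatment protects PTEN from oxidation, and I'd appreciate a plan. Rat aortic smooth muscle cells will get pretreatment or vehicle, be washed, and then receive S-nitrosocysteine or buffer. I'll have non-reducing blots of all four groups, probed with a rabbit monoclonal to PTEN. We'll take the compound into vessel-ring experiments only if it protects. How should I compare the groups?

First establish that your blot accounts for the oxidized protein. At least one monoclonal, AB_390810, detects it poorly in these cells after S-nitrosocysteine. If yours does too, oxidized/(oxidized + reduced) could look small in both challenged groups and conceal real protection.

Treat half of each lysate with 20 mM DTT for 30 minutes at 25°C with shaking, and handle the other half identically without reductant. Quench both in non-reducing sample buffer with 100 mM maleimide. Load equally on one gel and normalize to total protein, never to the PTEN sum.

Check that DTT brings each challenged group back to its own buffer control. Failure calls for a look at protein loss, irreversible oxidation or incomplete reduction.

If the summed bands without DTT equal the DTT signal in every group, compare the usual ratios. If they fall short and DTT restores the signal, calculate 1 − (challenged reduced band/buffer-control reduced band) from the no-reductant lanes, separately for pretreatment and vehicle. This gives an oxidation index rather than a true fraction. Advance the compound if it reproducibly lessens that loss.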